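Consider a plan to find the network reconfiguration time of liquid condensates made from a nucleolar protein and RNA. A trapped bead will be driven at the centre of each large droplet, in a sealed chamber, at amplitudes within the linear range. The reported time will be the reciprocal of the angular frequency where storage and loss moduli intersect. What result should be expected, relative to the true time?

The familiar concern is that driving the bead disrupts the network, but working in the linear range excludes this.

Less obviously, the calculation settles the form of the response beforehand, assigning all of it to one mode. If a preset share is wrong, the estimated quantity shifts to make up for it. Thus virologists who preset two reporter colours at half each, when one is really rarer, mistake the shortage of two-coloured cells for a shortage of founding genomes.

Here the preset share is zero, for fast conformational motion, and the shift is towards shorter times. Equal-viscosity modes at 10 and 200 ms cross just once, giving about 11 ms and suggesting a far more fleeting network.

Expect a lower bound, then, and one nearer the conformational time if the fast mode's viscosity exceeds around a quarter of the slow mode's. To recover the network time, fit both moduli simultaneously to two Maxwell components. Keep both if residuals and an information criterion favour them, and report the slower time, accompanied by the faster time and the viscosity ratio.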